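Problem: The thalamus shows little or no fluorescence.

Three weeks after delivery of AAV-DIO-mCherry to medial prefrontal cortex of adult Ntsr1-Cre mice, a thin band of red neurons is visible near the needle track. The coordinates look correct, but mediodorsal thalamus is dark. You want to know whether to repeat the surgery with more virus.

The injection may have worked, and more virus cannot change which cells express Cre. Labs obtain differing prefrontal patterns. GN220 can label sparse, accumbens-projecting layer 5a cells and skip layer 6. A line listed as GN209 can label mostly layer 6 corticothalamic cells, plus some in layer 5. Confirm your founder, but check the tissue too, since that explanation is untested. Immunostain mCherry, counterstain with calbindin and Ctip2, and image accumbens alongside thalamus. Cells between the two bands, with dense accumbens axons, indicate successful layer 5a labeling. Count cells before declaring thalamic projections absent.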